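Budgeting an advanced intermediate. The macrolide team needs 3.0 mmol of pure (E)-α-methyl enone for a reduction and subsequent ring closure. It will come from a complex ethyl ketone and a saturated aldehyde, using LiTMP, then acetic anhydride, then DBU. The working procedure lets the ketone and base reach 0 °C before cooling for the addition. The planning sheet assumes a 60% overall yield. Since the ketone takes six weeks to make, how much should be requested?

Settle the enolization temperature before placing the request. Dividing 3.0 mmol by 0.60 assumes that elimination turns all the adducts into E enone. With an enolate warmed above −30 °C, about a quarter may instead become Z, even after recooling and with excess DBU.

1. Budget for the usable isomer. Ketone required equals the E target divided by the product of total enone yield, E fraction and separation recovery. As written, the procedure needs 3.0/(0.60 × 0.75), or about 6.7 mmol, before separation losses. With nearly pure E, the requirement approaches 5.0 mmol.
2. Replace the 0 °C stage, because it puts that extra ketone at risk. Add 2 equivalents of LiTMP dropwise to a 0.05 M THF solution at −78 °C. After 30 minutes, warm only to −50 °C by internal probe for 20 minutes.
3. Return to −78 °C and allow 2 hours with 1.5 equivalents of aldehyde. Quench with aqueous bicarbonate and chromatograph. Collect all the aldol diastereomers, since discarding any wastes material.
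4. Make the acetates so that elimination can proceed, using 4 equivalents of acetic anhydride and 5 of DMAP in THF at 0 °C for 30 minutes. Quench with pH 7 buffer and purify.
5. Form the alkene with 35 equivalents of DBU in THF overnight at room temperature, followed by pH 7 buffer.
6. Calculate E/(E + Z) from the crude β-vinyl integrals, then purify. Measuring first prevents enrichment on the column from hiding Z. E normally appears downfield, near δ 6.6, and shows an NOE from the α-methyl to the γ-protons.
7. Run this whole sequence on a small portion and put its yield and E fraction into the formula. The planning figures come from limited substrate experience, and good aldol conversion does not establish the eventual geometry.

Provisionally request 5.0 mmol plus your usual reserve, on condition that the cold procedure is adopted.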